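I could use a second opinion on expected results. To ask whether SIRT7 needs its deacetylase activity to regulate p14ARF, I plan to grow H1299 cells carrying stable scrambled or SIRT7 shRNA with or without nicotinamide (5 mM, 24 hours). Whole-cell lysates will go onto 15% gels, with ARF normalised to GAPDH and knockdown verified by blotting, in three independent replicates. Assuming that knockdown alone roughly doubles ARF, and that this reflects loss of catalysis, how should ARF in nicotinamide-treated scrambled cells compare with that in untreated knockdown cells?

Start with where your nicotinamide goes. It enters cells readily, and some is methylated or salvaged into NAD+, which could favour sirtuin activity. For that to defeat the treatment, though, the cells would have to remove most of the inhibitor. Two millilitres of medium holds 10 μmol, whereas a million cells contain very roughly a nanomole of NAD+, so the reservoir should last the day. Nicotinamide also inhibits by reversing an intermediate step in catalysis, which extra NAD+ does not readily overcome. At 5 mM, I would expect substantial SIRT7 inhibition, even if it is incomplete.

Next, ARF needs time to accumulate. Your knockdown cells have reached a steady state, while the treated cells get only 24 hours. ARF normally turns over in hours, so that should allow most of the rise. It is largely nucleolar, but a denaturing whole-cell lysate should recover it wherever it sits, and a 15% gel suits its size.

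Finally, nicotinamide inhibits other sirtuins, which might shift ARF independently. Your treated knockdown cells check this, because a large independent effect should appear there too.

On your assumptions, I would expect nicotinamide-treated scrambled cells to have about as much ARF as untreated knockdown cells, roughly twice the untreated scrambled level or slightly less. Nicotinamide should add little in the knockdown line. That pattern would support a requirement for SIRT7 catalysis, which rescue with wild-type versus inactive SIRT7 could then establish specifically.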